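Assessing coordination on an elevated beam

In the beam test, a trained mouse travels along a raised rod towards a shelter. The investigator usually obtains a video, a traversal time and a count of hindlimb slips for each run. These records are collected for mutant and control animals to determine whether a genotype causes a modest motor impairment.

Classify every run as walked, crawled or failed before interpreting any other measure. Mice unable to walk a beam sometimes crawl it at normal speed, and clasping may also leave fewer chances to slip.

Fix the definitions in advance and score blind. Walking keeps the abdomen clear and the paws on top. Crawling involves dragging the abdomen or gripping the sides. Falls, jumps and rescues are failures. For each animal, walking success equals walked runs divided by all attempted runs, including failures.

Use several diameters, such as 12, 10, 8 and 6 mm, with three runs on each, because a deficit may be confined to the intermediate or the narrowest beams. At each diameter, compare the numbers of mice that did and did not walk most runs using Fisher's exact test, with a threshold of 0.0125 for four diameters. Report times and slips by style, and check whether weight or weakness explains any crawling.

Evidence for masking comes from a single line, and laboratories differ. Establish whether it applies locally by comparing crawled and walked times on the same beam.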